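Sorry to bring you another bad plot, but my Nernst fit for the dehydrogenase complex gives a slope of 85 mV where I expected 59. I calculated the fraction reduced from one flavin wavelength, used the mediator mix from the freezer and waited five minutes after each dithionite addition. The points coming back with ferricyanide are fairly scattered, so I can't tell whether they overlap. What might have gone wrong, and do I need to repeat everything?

My first suspicion is incomplete equilibration, since five minutes can be too short for a large complex, especially with aged mediators. You'll probably need one more careful titration, but reanalyse what you have first.

These are the causes I'd check, in order:

- The protein may be lagging behind the electrode. Make fresh mediators, typically 1 to 5 µM each, with potentials spaced about 50 to 60 mV apart across the transition. Protect phenazines from light. Wait until absorbance is steady and drift is below about 1 mV per minute, which can take 15 to 30 minutes.
- Your wavelength may report overlapping transitions. Two separated flavin steps, or another centre in the complex, can broaden the curve to 85 mV. Look for lost isosbestic points and semiquinone bands near 370 or 580 nm, then fit two couples if warranted. Remember that 59 mV applies to one electron, while a concerted two-electron reduction gives about 30.
- The endpoints or background may be wrong. Confirm full oxidation and reduction, correct for dilution, and subtract a mediator-only titration. Ferricyanide absorbs around 420 nm, so any excess can distort the return points.
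- Oxygen leakage or a fouled electrode could explain the scatter. Check the seals, clean the electrode and calibrate it with quinhydrone at pH 4 and 7.

The quickest test is to bring a fresh sample to roughly half reduction and watch both potential and spectrum for 30 minutes. Continued change after five minutes that eventually settles points to slow equilibration, whereas persistent reoxidation suggests oxygen.

Then collect 12 to 15 points going down and at least six coming back, recording full spectra. If both directions agree within about 10 mV and the slope stays at 85, the broadening is probably real. If the electrode never settles, use xanthine and xanthine oxidase with a reference dye within about 30 mV of your midpoint.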